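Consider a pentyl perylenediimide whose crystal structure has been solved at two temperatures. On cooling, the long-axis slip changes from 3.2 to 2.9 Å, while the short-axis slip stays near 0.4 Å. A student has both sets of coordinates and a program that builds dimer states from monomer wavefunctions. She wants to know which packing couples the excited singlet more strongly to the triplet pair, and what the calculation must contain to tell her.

Start with normalised singlet and triplet-pair states, i and f, each mixed with both charge-transfer configurations. Symmetrically orthogonalising them gives

V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²),

where H denotes Hamiltonian elements and S denotes overlap.

Charge-transfer mixing supplies most of V, so V depends on how orbitals meet across the gap. A monomer's excitation energy barely probes that region, and its insensitivity to substituents therefore cannot justify deleting them.

Now slide one core about 3 Å lengthwise with little sideways movement. Its partner's chain hydrogens can end up near carbons carrying its active orbitals. Such contacts can alter V up to about twofold. Contributions to V carry signs, so either packing may gain or lose. Hydrogen and methyl caps both erase the contact and can agree while misordering the packings.

It follows that she should locate the contacts in each intact dimer and retain those atoms, keeping at least ethyl in the crystal geometry. Because this explanation is inferred from geometry, she should compare each coupling with full pentyl at an affordable level, extend the cap until they agree, and trust only differences clearly above the residual error.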